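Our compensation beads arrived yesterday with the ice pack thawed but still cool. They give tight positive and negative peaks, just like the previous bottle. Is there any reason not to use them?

No, go ahead and use them. Compensation beads generally tolerate a short spell at room temperature in transit, and yours arrived cool. Tight peaks that match the previous bottle are good evidence that they are binding antibody normally. Freezing is what tends to damage them, so store them at 2 to 8°C, away from the back wall of the fridge.

Vortex them well before dispensing and, as with any bottle, make sure each positive peak is on scale and at least as bright as your stained cells. If this is a new lot, take the positive and negative beads from that same lot, since background fluorescence can differ slightly.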